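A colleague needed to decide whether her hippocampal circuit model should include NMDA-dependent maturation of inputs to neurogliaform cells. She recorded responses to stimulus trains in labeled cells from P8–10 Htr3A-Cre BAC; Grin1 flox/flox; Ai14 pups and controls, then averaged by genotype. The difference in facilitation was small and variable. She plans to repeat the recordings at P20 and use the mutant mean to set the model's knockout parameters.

Averaging by genotype treats every labeled cell as a knockout, which fails for this cross. Expect only about a quarter to have no synaptic NMDA current and half to retain NMDA/AMPA ratios above 1. Her model could inherit roughly half the true effect. Moving to P20 should leave that mixture much the same. Nkx2.1-Cre gives nearly complete loss with this allele, but each driver needs its own calibration.

She should end every recording with a ratio measurement. Under GABA blockade, she needs the AMPA peak at −70 mV, followed by the NMDA peak at +50 mV with AMPA receptors blocked and the stimulus unchanged. The lowest NMDA/AMPA ratio among controls of the same age and lineage sets the cutoff.

She should then plot facilitation against ratio and fit the knockout parameters to cells with no NMDA current, keeping partial cells separate. Cells above the cutoff provide within-slice controls, and a shift in them would suggest a network effect. Four recordings per null cell is a tentative budget, which her first sessions should test.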